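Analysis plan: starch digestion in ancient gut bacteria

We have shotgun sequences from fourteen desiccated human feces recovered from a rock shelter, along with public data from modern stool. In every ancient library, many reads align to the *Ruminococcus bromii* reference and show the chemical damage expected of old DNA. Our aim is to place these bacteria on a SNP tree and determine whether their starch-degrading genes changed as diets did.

Only one reference has been offered to reads from an entire gut community, so unnamed relatives could be aligning too. In ancient calculus, *Candidatus* Tannerella abscondita maps to *T. forsythia* but lacks prtH and forsylisin, falsely suggesting that virulence came later. Whether our genus hides a similar case is unknown, so identification will come first.

We will assemble and bin samples individually, retaining genomes at least 50% complete and under 10% contaminated. These will be clustered at 95% average nucleotide identity with isolates and ancient and modern metagenomic genomes from across the genus. Each cluster must form a clade with both universal and species-derived markers, and we will check that genome quality does not explain the grouping.

Reads will then be mapped competitively to one representative per cluster. Mixtures will be flagged, and unassembled samples assigned provisionally. SNP trees and uniformly annotated gene sets will be compared through time within each species, with absences confirmed in the reads. Any trend that disappears after separation will be attributed to species sampling.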